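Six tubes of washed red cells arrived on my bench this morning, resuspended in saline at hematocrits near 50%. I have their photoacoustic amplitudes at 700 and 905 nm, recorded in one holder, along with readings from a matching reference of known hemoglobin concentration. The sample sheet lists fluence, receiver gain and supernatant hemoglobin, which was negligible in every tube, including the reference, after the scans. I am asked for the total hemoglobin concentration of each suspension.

Can I take amplitude as a measure of total hemoglobin? That fails when concentrated blood is partly lysed, because its near-infrared signal follows the intact cells and falls even though the released hemoglobin stays in the tube. Here the supernatants contain practically none, so the hemoglobin is still inside cells and the usual calculation applies.

I will normalize for fluence and gain, solve P = εHb·a + εHbO2·b using each wavelength's extinction coefficients, and take T = a + b. Each concentration is then the reference concentration multiplied by T/T0, where T0 is the reference's value.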